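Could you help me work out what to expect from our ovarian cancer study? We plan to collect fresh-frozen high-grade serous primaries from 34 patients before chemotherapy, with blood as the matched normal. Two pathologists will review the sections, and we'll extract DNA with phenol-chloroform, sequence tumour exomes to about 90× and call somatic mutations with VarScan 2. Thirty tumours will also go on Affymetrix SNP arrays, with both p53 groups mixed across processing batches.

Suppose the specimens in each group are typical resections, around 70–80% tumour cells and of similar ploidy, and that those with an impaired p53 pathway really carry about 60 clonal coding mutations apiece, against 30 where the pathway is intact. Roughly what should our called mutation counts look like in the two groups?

The counts depend mainly on how many reads support each mutation. At 70–80% purity, a clonal heterozygous mutation in a diploid region sits at about 35–40% allele fraction, giving roughly 30–35 variant reads at 90×. Even one mutant copy in four gives about 20%, or around 18 reads.

If the comparison came out wrong despite clean controls, I would first suspect that the extracted tissue held more normal cells than the reviewed sections, particularly in one group. But erasing a twofold difference would mean losing half the mutations in the impaired group alone. That would take purity falling to very roughly 20–40%, depending on ploidy and calling threshold, far below what you specify. Similar purity and ploidy make this an unlikely explanation, and your SNP arrays provide an independent check for most tumours.

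I would next look at capture and filtering. Poorly covered exons will lose some mutations, and a VarScan minimum allele fraction of 20% would trim variants in gained regions, so about 10% is more suitable. Those losses might total roughly 10–20%, but should be proportionally similar in both groups. Detectable subclonal mutations and residual false calls work the other way. It would take 30 extra calls per tumour to compress the ratio even to 1.5, and artefacts on that scale are unlikely with frozen tissue, matched blood and standard filtering. Subclonal calls can be largely separated using allele fraction and copy number.

You should see roughly 50–55 clonal coding mutations per tumour in the impaired group and 25–28 in the intact group, with totals somewhat higher if you include subclonal calls. The approximately twofold difference should survive. Since intact p53 is uncommon in high-grade serous cancer, that group's average will probably rest on only a few tumours.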